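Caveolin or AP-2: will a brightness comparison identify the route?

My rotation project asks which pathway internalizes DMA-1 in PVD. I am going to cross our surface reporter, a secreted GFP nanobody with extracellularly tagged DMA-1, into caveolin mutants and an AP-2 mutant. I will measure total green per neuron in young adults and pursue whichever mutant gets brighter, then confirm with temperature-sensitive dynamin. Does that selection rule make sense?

Best answer: That rule would discard your best candidate. This reporter becomes dimmer without AP-2 and has fewer puncta in the axon initial segment. Removing caveolins does neither. Nanobody carried inside with the receptor probably makes up most of the normal signal, so take green to mean that DMA-1 has visited the surface at some point.

Dimming alone won't prove an uptake defect, since receptor expression, surface delivery or nanobody supply might fall. Add a cytoplasmic red tag to endogenous DMA-1 and mark RAB-7 in a third color. Image all strains identically, including one without the extracellular tag, and total punctate and diffuse green separately. If red signal, cell-body retention and nanobody secretion are unchanged, a selective drop in endosomal green argues for reduced uptake.

For dynamin, shift mutants and wild type to 32°C for 4 hours and score each region separately. Losing puncta points toward endocytosis, while keeping them cannot eliminate it.

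Reserve statements about surface quantity for an assay such as acid-quenched extracellular pHluorin, and follow up the mutants that lose endosomal green.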